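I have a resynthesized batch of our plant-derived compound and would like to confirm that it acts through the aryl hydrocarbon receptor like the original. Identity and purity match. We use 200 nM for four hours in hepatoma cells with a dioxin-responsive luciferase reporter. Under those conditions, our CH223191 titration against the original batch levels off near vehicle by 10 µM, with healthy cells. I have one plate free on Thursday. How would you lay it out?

The obvious choice is to run the new batch with and without 10 µM CH223191, and you should do exactly that.

An antagonist excess can mislead when the agonist's sensitivity is unknown. SU5416, for instance, can keep most of its hepatoma reporter signal under a hundredfold excess while still requiring the receptor. Such cases call for calibration and receptor-deficient cells. Your titration already shows that this compound is sensitive at this dose and time in these cells.

Set up vehicle, antagonist alone, and each batch at 200 nM with and without antagonist. Match the solvent, use replicate wells, and read at four hours. For each batch, calculate (combination − antagonist alone) / (agonist alone − vehicle).

If both batches induce similarly and both fractions are near zero, accept the new material. If the original is no longer blocked, check your antagonist stock and dosing. You do not need knockouts for this batch check.

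Reports of resistance are limited and mixed across labs, so check by titration again whenever you change agonist or cell line.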